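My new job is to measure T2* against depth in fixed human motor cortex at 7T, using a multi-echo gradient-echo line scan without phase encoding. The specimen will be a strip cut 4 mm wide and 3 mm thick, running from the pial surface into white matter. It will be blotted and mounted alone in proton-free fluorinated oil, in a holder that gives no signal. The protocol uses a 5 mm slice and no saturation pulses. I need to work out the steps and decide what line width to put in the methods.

What sets the sides of this line? Without phase encoding, each readout point contains all the signal across the excited slice at that depth. In a living head, that would include a great deal of unwanted tissue, so the line has to be carved out with saturation. That is when width becomes a problem: at 7T, two vendor slabs leave a line wider than their nominal gap.

My specimen ends at its cut faces, and the oil and holder contribute no proton signal. The only thing available to be summed is the 4 mm strip itself. No saturation edge defines it, and no suppressed tissue lies beside it. I can take the width straight from the specimen's dimensions and run the ordinary protocol.

First, I will take a localiser and point the readout along the strip, perpendicular to the pial surface. I will centre the 5 mm slice so that it contains the whole 3 mm thickness.

Second, I will do the usual shim and transmit adjustment, and choose a readout field of view longer than the specimen.

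Third, I will collect the multi-echo readouts with phase encoding off, averaging repetitions as the protocol specifies.

Fourth, I will Fourier transform each echo along the readout. The pial edge will be depth zero, and the point spacing will convert position to millimetres.

Fifth, I will fit the magnitude at each depth to S(TE) = S0 × exp(−TE/T2*) and plot the fitted T2* from the surface into white matter. Each value will describe the full cross-section of the strip at that depth.

For the methods, I will state that the line is 4 mm wide and 3 mm thick, as defined by the cut specimen, and I will book the scan with the protocol as it stands.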